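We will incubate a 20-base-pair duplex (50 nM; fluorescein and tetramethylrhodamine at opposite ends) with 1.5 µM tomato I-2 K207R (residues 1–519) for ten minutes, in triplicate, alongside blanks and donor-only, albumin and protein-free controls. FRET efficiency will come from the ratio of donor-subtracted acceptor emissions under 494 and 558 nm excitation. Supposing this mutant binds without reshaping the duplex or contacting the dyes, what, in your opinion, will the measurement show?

Twenty base pairs put the dyes roughly 7 nm apart, against a Förster distance of about 5 to 5.5 nm for this pair. The free duplex should therefore give low but measurable transfer, roughly 0.1 to 0.2 depending on the linkers. To change that, the protein must alter the dyes' separation, orientation or photophysics, and binding without reshaping the DNA or touching the dyes leaves little route to any of these.

I did consider whether dilution, adsorption or bleaching could imitate bending. However, you are dividing acceptor emission under 494 nm excitation by emission from the same acceptors under 558 nm excitation. Losing even 20% of the duplex lowers both equally and leaves the ratio intact. Bleaching should be slight over a few scans, and because fluorescein is the more fragile dye, it would tend to lower apparent transfer.

Scattering does not cancel in the same way, and it could matter if an uncorrected background reached several percent of the acceptor signal. But soluble protein at 1.5 µM, about 0.09 mg/mL, contributes little at the emission wavelengths, and your blanks and donor-only samples would reveal the raised baseline caused by substantial aggregation.

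I expect the FRET efficiency with K207R to match the protein-free and albumin controls within error, staying at roughly 0.1 to 0.2. That would indicate no detectable change in end-to-end distance. It would look the same whether or not the mutant had bound, so evidence of binding must come from a separate measurement, such as anisotropy or a gel shift.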